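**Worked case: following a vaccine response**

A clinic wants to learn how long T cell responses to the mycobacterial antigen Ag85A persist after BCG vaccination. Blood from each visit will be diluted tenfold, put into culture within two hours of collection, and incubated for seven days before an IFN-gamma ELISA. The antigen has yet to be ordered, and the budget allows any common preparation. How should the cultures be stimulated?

Cells deteriorating in transit are the usual concern, but a two-hour start leaves little time for that. The longer wait comes afterwards, when an added reagent must last for days in a biologically active fluid. Unstabilised material keeps changing, and less of its original form remains as time passes. Citrated blood left on a mixer, for example, steadily loses single platelets into clumps, until a normal count can look low.

Here the material at risk is the antigen, which must keep stimulating cells as they multiply. Overlapping peptide pools work well overnight, yet can give little or no IFN-gamma after a week in whole blood, probably because blood proteases destroy them. The clinic could then report that a response had faded when it had not.

Order recombinant protein, which appears to last better. Use it at 5 µg/mL, and specify less than 20 EU/mg of endotoxin to keep cultures below 0.1 EU/mL. Include an irrelevant protein made in the same way. Since findings vary between laboratories, first compare protein and peptides of a known antigen, overnight and at day seven, in sensitised and unexposed donors. A peptide response confined to the overnight test would indicate a format artefact.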